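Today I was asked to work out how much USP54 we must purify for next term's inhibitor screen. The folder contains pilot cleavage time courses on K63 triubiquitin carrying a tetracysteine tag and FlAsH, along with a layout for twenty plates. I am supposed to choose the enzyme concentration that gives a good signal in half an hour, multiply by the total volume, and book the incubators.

I cannot size the prep from this pilot. FlAsH impairs USP54, so I could overestimate our needs and build the whole screen around a hindered enzyme. No established correction exists, and desalting might not help.

I will remake the substrate with TAMRA–maleimide on a lone cysteine at the proximal ubiquitin's C terminus. Using an enzyme level chosen on unlabeled chains, I will check by Coomassie that both substrates disappear equally fast under identical conditions. Only after that will I optimize the amount per well and multiply.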